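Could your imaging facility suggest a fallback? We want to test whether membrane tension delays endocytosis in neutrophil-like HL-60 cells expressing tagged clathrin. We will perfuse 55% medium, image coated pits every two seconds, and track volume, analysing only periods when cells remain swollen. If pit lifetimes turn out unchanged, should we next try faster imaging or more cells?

Cells shrinking back would be the usual suspect, but your analysis excludes those periods.

Both fallbacks sharpen the readout while taking the stimulus on trust. Filling a compartment need not load its wall if the wall has surplus to pay out.

Your dilution asks for at most about 50% more area, around half of a neutrophil's surplus. More movies might only make you confident, wrongly, that you had shown pits to ignore tension.

These cells can swell substantially with no detectable gain in tether force, probably as their folds unfurl. Other labs report varying outcomes, so book the optical trap next to find out. We would measure each cell before and after perfusion, including isotonic controls, and then try, say, 45%, 35% and 25% medium with a membrane-impermeant dye to flag damage. Repeat the pit movies where force leaves its plateau and the cells remain intact.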